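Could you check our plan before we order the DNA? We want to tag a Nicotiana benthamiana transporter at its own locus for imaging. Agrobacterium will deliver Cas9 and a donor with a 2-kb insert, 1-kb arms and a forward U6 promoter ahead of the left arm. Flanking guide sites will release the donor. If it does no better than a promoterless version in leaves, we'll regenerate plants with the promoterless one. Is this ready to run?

Not quite, because your decision to keep or drop a component rests on just one way of installing it. When a part can sit at either end of a construct and face either way, a failure in one arrangement leaves the others untested.

Here the part is U6, and you could conclude that it is useless when it is only badly placed. You would then spend months of tissue culture on a promoterless donor, which may give no knock-ins in a hundred plants.

In this species, U6 can do nothing at the left end and yet raise knock-in signal about fourfold from the right end, even with an insert as long as yours. Nobody knows why, and the evidence comes from one locus, so test both ends at yours.

Add a third donor with U6 outside the right arm, reading backward through the insert, and keep the whole module between the release sites. Infiltrate all three with identical Cas9 and guides, using an in-frame reporter that contains an intron. After two days, divide each signal by the promoterless signal. Do this in at least three independent experiments, and regenerate plants with the best donor.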